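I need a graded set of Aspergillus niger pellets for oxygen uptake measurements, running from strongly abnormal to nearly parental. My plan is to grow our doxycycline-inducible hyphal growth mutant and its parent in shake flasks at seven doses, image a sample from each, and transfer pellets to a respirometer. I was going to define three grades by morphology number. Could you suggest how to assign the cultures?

Your grades will originate in the way hyphae extend and branch at each dose, which shapes a pellet's size, elongation and surface. Imaging records these as diameter and area, aspect ratio, and solidity, or how much of the convex outline is occupied. Morphology number then compresses them into one value, discarding absolute size along the way.

For at least one inducible A. niger mutant, that value is much the same across a flask dose series even though the pellets partly recover. They enlarge and become less elongated, but their solidity worsens enough to cancel the gain. Your scheme could thus put small and large pellets in one grade, a serious matter when oxygen must diffuse into them.

I would proceed as follows.

1. Put most of your effort into charting diameter, area, aspect ratio and solidity individually, with morphology number alongside. Overlay the parent's values for each dose, and add the fraction of fungal area present as pellets.
2. Try ordering the cultures by how near they come to the parent in diameter, aspect ratio and pelleted fraction. Merge high doses that you cannot tell apart.
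3. Wherever rounder pellets also have lower solidity, review the pictures before downgrading them. Take about 20 with accurate outlines from each strain at each dose, and assess their surfaces without knowing their source.
4. Erase the fringe digitally, with an identical setting that keeps all the cores whole, and recompute solidity.
5. If a more parental fringe accompanies the reduction and erasing it removes the reduction, assume outgrowth and grade without solidity. If the fringe is poorer or the reduction remains, mark a defect. This is a working rule that still awaits proper testing.

Take your three grades from the bottom, middle and top of the resulting order, and run parent pellets in the respirometer as a fourth group.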